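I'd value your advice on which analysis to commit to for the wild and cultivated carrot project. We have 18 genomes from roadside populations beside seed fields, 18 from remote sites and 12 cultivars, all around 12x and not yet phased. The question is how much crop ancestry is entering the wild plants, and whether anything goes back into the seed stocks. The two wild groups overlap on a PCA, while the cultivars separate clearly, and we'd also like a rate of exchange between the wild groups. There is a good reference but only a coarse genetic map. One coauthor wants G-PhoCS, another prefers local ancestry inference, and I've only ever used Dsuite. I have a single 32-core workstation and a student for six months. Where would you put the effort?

I'd put the effort into local ancestry, with Dsuite as a first pass. The cultivars are distinct enough to make crop tracts recognisable, giving you both amount and rough timing.

1. Spend two months on joint calling, ADMIXTURE and Dsuite, with remote plants as P1, roadside as P2, cultivars as P3 and another Daucus species as outgroup. The f4-ratio measures only the roadside excess, since remote plants may carry crop ancestry too.
2. Give three months to Ancestry_HMM, which accepts unphased data and will run comfortably on your workstation. Use the cultivars and cleanest remote plants as panels, with informative, LD-pruned markers, holding a few plants out to gauge false positives. The coarse map is adequate for proportions, but dates will be approximate. If tracts are noisy, try phasing with Beagle and running Loter, which needs no map.
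3. Keep the last month for bootstrapping over individuals and writing.

I'd skip G-PhoCS. Its long-term rates suit recent crop introgression poorly, and with the wild groups overlapping, it is unlikely to separate high exchange from recent common ancestry. If they exchange more than about one migrant per generation, its estimates can also change size and direction between runs. Report their FST with an interval instead of promising a rate.

Your cultivars can reveal historical wild introgression, but say little about current contamination. For that, ask growers for seed harvested from those fields, grow out several hundred or more per lot, and genotype the white-rooted or early-bolting plants.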